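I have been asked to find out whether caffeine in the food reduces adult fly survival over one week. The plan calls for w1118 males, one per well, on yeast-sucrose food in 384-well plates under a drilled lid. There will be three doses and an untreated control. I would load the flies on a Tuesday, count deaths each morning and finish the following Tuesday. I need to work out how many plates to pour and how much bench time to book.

The workload depends mostly on whether I have to move the flies partway through. That becomes important with Oregon-R or Canton-S males kept singly in film-sealed 96-well plates for four weeks. They survive less well when given a new plate weekly than when given one every 2–3 days, and those losses can be mistaken for a naturally short life.

My flies, though, are w1118 males, and I only need them for seven days. They survive well for ten days or more on yeast-sucrose food in 384-well plates. The strain, sex, food and format all match, and my endpoint falls inside that window. Extra transfers would cost hours and give flies more chances to escape, with no survival problem to solve.

So I can do the job in the ordinary way.

1. I will make one batch of yeast-sucrose food and divide it four ways, adding the same volume of caffeine solution or plain water to each portion.
2. I will dispense our usual volume per well, spreading all four treatments across each of three plates so that dose is not tied to plate or position.
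3. Once the food has set, I will load males of the same age, secure the lids and note any empty wells or flies injured during loading.
4. I will keep the plates together in one incubator and score them at the same hour each morning, tapping gently to check motionless flies.
5. On day seven, I will record the remaining flies as alive at the end of observation and compare each dose with the untreated control, allowing for differences between plates.

That gives me the effect of caffeine on one-week survival, which is what I was asked for. I will pour three plates on Monday and leave each fly in its original well until the final count.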